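How can a powder pass three tests and still deliver too little drug? Milling a fragile compound with a carrier can destroy some, probably by local heat and shear. Yet melting, diffraction and infrared measurements may all look right, because lost drug can resemble successfully enclosed drug. An assay of the intact compound separates the two.

Tests open to the same misreading provide little more assurance together than alone.

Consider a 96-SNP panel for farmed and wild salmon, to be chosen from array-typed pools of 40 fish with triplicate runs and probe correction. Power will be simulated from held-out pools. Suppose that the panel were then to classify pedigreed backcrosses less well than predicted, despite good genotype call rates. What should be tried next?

It is tempting to add markers and simulate again. However, the replicates, holdouts and simulation resemble the three powder tests, since all accept pooled signal at face value. A rare allele probably can look just like an absent one. Pools can inflate Fst despite correction, so a larger panel could be oversold as well.

The direct assay here is individual genotyping. Apply it to the members of several pools, preferably not calibration fish, and calculate panel Fst both ways against the same comparison population. If pooling contributes to the shortfall, the pooled value should be higher.

Next, replace pooled frequencies of 0 and 1 with 0.025 and 0.975. For every pooled frequency f, sample from Beta(kf, k(1 − f)), starting at k = 200, and accept the first value nearer the other population's. Reduce k if Fst falls by less than the measured inflation. Use these conservative frequencies to simulate how many markers are needed.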